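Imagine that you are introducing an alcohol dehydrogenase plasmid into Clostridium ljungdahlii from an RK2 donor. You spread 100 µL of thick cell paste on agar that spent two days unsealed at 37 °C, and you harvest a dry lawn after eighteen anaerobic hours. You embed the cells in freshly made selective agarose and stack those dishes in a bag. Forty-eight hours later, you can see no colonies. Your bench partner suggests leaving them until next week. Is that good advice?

It is, and you can see why by following the order of events. Fresh medium and bags cause trouble during the mating itself, when donor and recipient have to touch. Water at that stage reduces transfer, probably by letting the cells drift apart. Had you harvested a wet lawn, you would have reason to prepare another attempt, with plenty of cells in about 100 µL on agar dried for days.

But your lawn was dry. The fresh medium and the bag came afterwards, when the opportunity for transfer had already been provided. All that a transconjugant has to do now is grow, and embedding helps because these cells can do poorly on a surface at first.

So take the ordinary view that you have looked too early. Colonies generally need three to seven days. Keep the dishes anaerobic at 37 °C and inspect them through day seven before judging the experiment. If colonies appear, pick several, recover their plasmids into E. coli, and run a restriction digest to confirm that the construct is whole.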